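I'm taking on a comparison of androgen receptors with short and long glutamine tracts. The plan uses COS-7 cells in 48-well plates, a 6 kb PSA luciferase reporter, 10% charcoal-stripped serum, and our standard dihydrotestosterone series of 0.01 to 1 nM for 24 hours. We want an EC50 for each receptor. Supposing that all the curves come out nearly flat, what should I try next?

The series is a standard one, with a ceiling that wasn't necessarily chosen for this readout. When every step lies below threshold, a responsive system looks just like a broken one. A feeding rat may ignore, on its chin, a whole set of touch filaments meant for paws, yet flinch at a stiffer one.

My doses could be that paw set, and PSA the chin. I might write off working receptors, or fit meaningless EC50s to the foot of a curve.

Tight hormone binding doesn't ensure a sensitive reporter, because the promoter matters so much. PSA can remain near baseline at 1 nM and reach around twentyfold at 10 nM. That isn't a universal finding, so I'll check by repeating with 10 nM and, in parallel, a tandem-element reporter, which should respond well at 1 nM. If both work, the flatness probably reflects the promoter. I'll then add 2, 3 and 5 nM to resolve the rise, and 30 and 100 nM to seek the plateau, fitting each EC50 with an unconstrained slope.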